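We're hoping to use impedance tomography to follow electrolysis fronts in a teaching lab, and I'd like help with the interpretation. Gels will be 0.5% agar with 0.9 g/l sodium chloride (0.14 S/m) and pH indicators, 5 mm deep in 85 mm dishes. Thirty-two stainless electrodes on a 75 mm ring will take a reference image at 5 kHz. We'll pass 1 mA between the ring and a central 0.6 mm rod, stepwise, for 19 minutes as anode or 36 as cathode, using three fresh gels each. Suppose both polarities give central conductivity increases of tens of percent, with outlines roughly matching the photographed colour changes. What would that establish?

It helps to check first whether the chemistry can supply a signal that large. Your runs deliver about 1.1 and 2.2 coulombs, enough for up to 12 micromoles of acid or 22 of hydroxide. Spread over an illustrative 15 mm radius, that is roughly 3 to 6 mM against 15 mM salt. Hydrogen and hydroxide ions are much more mobile than sodium and chloride, so increases of tens of percent are reasonable with either polarity. Chlorine formation, or dissolution of the rod if it is steel, would lower the acid yield, and some anodic conductivity could then come from metal ions.

Heating could also raise conductivity with both polarities, but at about 2% per degree you would need ten degrees or so. The gel's resistance is roughly a kilohm, so it dissipates about a milliwatt. That gives only a small fraction of a degree, even near the rod.

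The ring also serves as your counter electrode, so its surfaces and the adjacent gel will change after the reference image. However, each electrode carries only about 30 microamps, and its products should spread roughly a centimetre or less, against a ring radius of 37.5 mm. Expect some artefacts at the rim. They are unlikely to mimic a central region that grows with the colour change, particularly if you image with the direct current off.

Your result would establish that tomography can detect and approximately follow the growing electrolysis zones around both anode and cathode in this gel, which is a sound teaching demonstration. It maps conductivity, so it does not give pH or distinguish acid from base by itself. The outlines should agree only roughly, because the indicators switch at particular pH values while the reconstruction blurs a concentration profile, especially at the centre.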